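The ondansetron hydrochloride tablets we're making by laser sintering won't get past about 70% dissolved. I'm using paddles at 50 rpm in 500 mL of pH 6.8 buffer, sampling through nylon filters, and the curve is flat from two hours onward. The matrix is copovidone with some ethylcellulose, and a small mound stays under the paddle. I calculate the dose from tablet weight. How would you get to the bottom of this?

I'd suspect solubility first. Ondansetron is a weak base that dissolves well in acid but poorly at pH 6.8, so it can plateau or precipitate, especially at higher doses. Next come drug trapped in the ethylcellulose mound, tablets containing less than you calculate, and adsorption to nylon. You can separate these in about a day.

1. Assay three to six crushed tablets by sonicating in methanol, alongside the starting powder, ideally by HPLC. If they contain about 70% of the expected drug, dissolution is already complete. Low powder content suggests poor mixing or segregation, while new peaks after sintering call for less laser energy. Check your salt conversion too, because 10 mg of hydrochloride dihydrate equals only 8 mg of base.
2. Compare a standard in buffer before and after filtering. If you lose more than 2%, discard the first 3 to 5 mL or try hydrophilic PTFE or PVDF, then recheck. Filter samples while warm and dilute promptly with acid to prevent precipitation.
3. Repeat your run to the plateau, then stir at 150 to 200 rpm for 30 minutes. A jump as the mound disperses indicates coning, so use 75 rpm or apex vessels in future.
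4. If it stays flat, acidify the same vessel to about pH 2 and resample after 30 to 60 minutes, correcting for volume and using matched standards. A rise points to pH-limited dissolution.
5. Finally, collect any remaining mound and extract it in methanol. Substantial drug surviving both stirring and acid suggests entrapment, which calls for less ethylcellulose, lighter sintering or a pore former such as mannitol. Dissolved plus residual drug should come within about 5% of your assay.

For the next routine run, I'd use 500 mL of 0.1 M HCl at 75 rpm and calculate release against measured content. If you need pH 6.8, measure solubility in that buffer at 37 °C, then increase to 900 mL or add surfactant until it can dissolve three times the dose.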